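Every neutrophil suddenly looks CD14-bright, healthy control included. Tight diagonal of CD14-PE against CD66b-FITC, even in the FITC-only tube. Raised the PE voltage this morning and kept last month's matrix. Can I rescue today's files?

Very probably, yes. Raising the PE voltage increased the FITC spillover, so the old matrix undercompensates. Most digital cytometers save uncompensated data.

1. Run unstained and single-stain controls at exactly today's voltages. Your FITC-only tube will serve if it is on scale and as bright as the samples.
2. Calculate a new matrix and apply it in place of the old one.
3. Check that FITC-only neutrophils match unstained neutrophils in median PE. In full stains, neutrophils should be much dimmer for CD14 than monocytes.

If you can't run controls, adjust FITC spillover into PE until those medians match, and document it, treating other PE corrections as provisional. Off-scale PE events can't be recovered, so reacquire affected samples at a lower voltage with matching controls.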